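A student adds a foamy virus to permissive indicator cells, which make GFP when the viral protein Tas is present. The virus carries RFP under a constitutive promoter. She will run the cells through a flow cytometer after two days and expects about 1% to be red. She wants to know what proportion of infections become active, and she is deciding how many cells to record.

Her RFP has its own promoter, so cells can turn red without making Tas.

**How many red cells should also be green?** Expect roughly a tenth, rather than half, because silent or defective genomes can still express RFP. Evidence for that figure is narrow, so run a pilot.

**How many cells yield 200 double positives?** Divide by the red fraction times the active share: 200/(0.01 × 0.1) = 200,000. Assuming half would leave her fivefold short.

**Would Tas-linked RFP answer her question?** No, it would hide the inactive majority.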